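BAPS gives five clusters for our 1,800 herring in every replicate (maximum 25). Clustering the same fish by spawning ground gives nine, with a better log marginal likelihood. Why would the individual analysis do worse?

Most likely the individual search is stuck at a local optimum because 25 is too low. The maximum also limits how finely the starting partition divides the fish, so every replicate can miss the same small, weakly differentiated groups. Your nine-cluster partition is also a valid partition of individuals, so if the data are identical, its logML is the score to match. Herring are so weakly differentiated that one fish carries little signal, whereas moving a whole spawning sample pools the evidence.

I would check in this order:

1. Confirm that both inputs have the same fish, loci, allele coding and missing values, and that neither run used a spatial prior.
2. Score both partitions on the individual data using the partition comparison option. If nine still wins, the search is responsible. If the ranking reverses, revisit the inputs and settings.
3. Raise the maximum in large steps, say 100, 300, 500 and 800, with replicates, until logML matches or beats the spawning-ground score and stops improving. If your version allows, also start an individual search from the nine clusters. Keep the highest-scoring partition.
4. Check that the clusters reflect biology, using pairwise FST and, ideally, repeat sampling years. Pooling also amplifies plate or scoring effects when grounds were genotyped separately.

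If individual runs still fall short, report the group analysis as your main result, stating that it assumes each spawning sample belongs to one population. Test assignment with held-out fish before using the clusters as a baseline, because grounds can differ without individuals being reliably assignable.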